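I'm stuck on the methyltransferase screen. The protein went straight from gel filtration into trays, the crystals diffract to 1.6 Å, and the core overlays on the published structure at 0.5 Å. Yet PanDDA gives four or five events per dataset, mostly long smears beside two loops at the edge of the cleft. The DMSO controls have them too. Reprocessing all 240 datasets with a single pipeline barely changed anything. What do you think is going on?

Your crystals probably differ in how those loops sit, most likely for lack of cofactor, so PanDDA is comparing each against a mixed average. Good resolution and a matching core don't exclude that. The controls rule out the fragments, and reprocessing cannot remove real structural differences. I would check these causes in order:

1. The cofactor site may be empty, or only partly filled by copurified SAM or SAH, leaving nearby loops mobile. Check its density across datasets. Unless you need that pocket, regrow with saturating SAH, starting at 1 to 2 mM, and confirm on about 40 DMSO controls that the smears go before rescreening.
2. Dehydration or DMSO may shift the loops. Look for trends with cell dimensions or soak time, then standardise handling.
3. The loops may be flexible even with cofactor, which could require another crystal form.

To rescue the existing data, group them with cluster4x and rerun PanDDA on clusters of at least 30, or use PanDDA 2 if they won't separate.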